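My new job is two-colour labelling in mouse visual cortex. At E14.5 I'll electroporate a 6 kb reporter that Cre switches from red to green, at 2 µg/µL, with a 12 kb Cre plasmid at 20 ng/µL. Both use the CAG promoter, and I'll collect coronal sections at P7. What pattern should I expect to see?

People would ask whether the promoters favour different cell types, but they're identical.

The lengths aren't, though, and I'm relying on a voltage to carry both plasmids into packed tissue. In any sieve, bulky molecules lag near the entrance while small ones travel on, so the mixture changes with distance.

My entrance is the ventricular surface. Cre probably stays mostly among the progenitors there, while the reporter also reaches older cells on their way out. Since later neurons overtake earlier ones, I'd be wrong to treat red and green as interchangeable samples. I'd also be wrong to expect the scarce Cre to dilute away and switch only the earliest cells.

In this preparation, the larger plasmid favours later-born neurons. So I expect green to lie more superficially and red deeper, overlapping considerably within layers 2/3. That makes the mismatch useful for staggered cohorts, and I'll keep it for that purpose. I'll titrate this Cre stock around 15–25 ng/µL toward equal colour counts, comparing doses between hemispheres and staying well below 150 ng/µL, which can eliminate red. Then I'll measure each soma's distance from the pia and calculate the offset within each brain.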